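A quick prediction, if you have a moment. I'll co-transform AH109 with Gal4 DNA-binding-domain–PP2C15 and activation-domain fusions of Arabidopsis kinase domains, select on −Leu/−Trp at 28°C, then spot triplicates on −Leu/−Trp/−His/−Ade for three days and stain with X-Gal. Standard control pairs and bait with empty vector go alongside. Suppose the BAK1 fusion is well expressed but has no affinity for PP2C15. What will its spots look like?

The main way a non-binding pair could look positive is if one fusion switched on the reporters alone. Could the BAK1 fusion do that? It already carries an activation domain, but it would also have to reach the Gal4-responsive promoters. A kinase domain has no expected affinity for those sequences or for the Gal4 DNA-binding domain, and it would need to drive both HIS3 and ADE2 well enough to sustain growth. That is unlikely, even with good expression. Self-activation is mainly a problem with baits, which are already tethered to the DNA, and your PP2C15 plus empty vector control tests for it.

The other possibility is background. HIS3 is slightly leaky in AH109, but adenine selection is stringent, so three days without both nutrients should allow little beyond a few divisions on stored reserves. A heavy inoculum can leave a visible film, and prolonged staining can give a faint tint, but neither should resemble your positive control.

Provided the bait-only control is negative, expect the BAK1 co-transformants to grow normally on −Leu/−Trp and to show no real growth in any of the three spots on −Leu/−Trp/−His/−Ade. At most you will see a faint, possibly pinkish trace of the deposited cells, with no convincing blue after X-Gal. They should look like your negative pair and your bait with empty vector.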